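A jar of forest soil, sweetened with glucose, can give off less carbon dioxide from its own organic matter. Decomposition seems to have slowed, yet ammonium production can rise at the same time. Possibly the microbes are burning the sugar while still dismantling the old material for nitrogen.

A similar trap awaits those who study worm germ cells. When two particular RNA regulators are missing, cells begin meiosis without staining for its standard marker. Nobody knows why, but the stain alone suggests a total block. In soil and worm alike, an intervention can quieten the evidence for a process without stopping it.

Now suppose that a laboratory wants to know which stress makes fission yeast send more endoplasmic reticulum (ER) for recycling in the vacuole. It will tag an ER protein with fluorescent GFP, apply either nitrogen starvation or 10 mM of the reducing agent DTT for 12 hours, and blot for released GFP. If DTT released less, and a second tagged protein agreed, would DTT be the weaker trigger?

Once again the measurement is a downstream product, whose yield the intervention might lower independently. Like the gas and the stain, free GFP can go missing while the process continues, because it appears only when vacuolar enzymes cut the tagged protein. DTT can inhibit that cutting. ER already delivered would then be counted as never sent, and the second reporter would repeat the error.

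The result would leave the contest undecided. DTT can yield more captured membrane than starvation but less free GFP, probably for this reason, though the evidence is slender. The laboratory needs a measure that requires no digestion. In the mutant *fsc1Δ*, the carrier vesicles, called autophagosomes, pile up outside the vacuole. Those holding a ring of membrane should be counted by electron microscopy, in over 50 cells per condition at matched times. In budding yeast, where DTT-driven delivery skips these carriers, the thing to measure is fluorescence arriving in the vacuole.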